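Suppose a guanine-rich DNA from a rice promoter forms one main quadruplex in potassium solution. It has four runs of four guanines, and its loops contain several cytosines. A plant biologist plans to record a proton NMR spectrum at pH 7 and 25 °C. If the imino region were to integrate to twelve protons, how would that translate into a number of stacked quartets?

Hoogsteen imino signals come from hydrogen-bonded guanine H1 protons, four per quartet. If one proton gives area a, then N fully visible quartets give A = 4Na. If h quartets are invisible, A = 4(N − h)a, so A/(4a) returns only N − h. Twelve protons therefore fit either three quartets or four with one unseen.

In one bromoguanine-substituted DNA, a cytosine-capped quartet is invisible near neutrality and visible at pH 4. That loss is not established for natural DNA, but the rice loops could form such a cap, so try to bring h to zero.

Lower the folded sample stepwise from pH 7 to 4, recording spectra at 25 °C. Never reanneal, because the argument requires an unchanged conformer mixture. Integrate the main conformer alone, using areas because iminos can overlap.

If nothing changes, report three. If a new set of aromatic peaks appears, suspect refolding and leave the acidic count out. If imino area grows while the fold and its proportion persist, confirm by H1–H8 NOEs that the gain comes from a quartet, and report A/(4a) where the signal is fullest.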